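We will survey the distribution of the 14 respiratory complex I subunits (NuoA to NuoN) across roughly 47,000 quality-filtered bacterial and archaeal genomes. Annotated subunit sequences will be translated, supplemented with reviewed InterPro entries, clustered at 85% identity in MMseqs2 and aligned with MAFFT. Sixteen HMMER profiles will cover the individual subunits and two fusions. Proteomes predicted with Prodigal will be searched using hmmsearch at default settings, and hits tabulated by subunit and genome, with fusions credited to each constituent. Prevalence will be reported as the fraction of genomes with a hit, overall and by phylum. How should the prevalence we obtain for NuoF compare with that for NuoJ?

From complex I biology alone, you would expect NuoF to be less common than NuoJ. NuoJ belongs to the conserved membrane arm, whereas the NADH-oxidizing NuoEFG module is missing from the related complexes of cyanobacteria, many archaea and various bacteria that use other electron donors.

Your table, however, will count any reported homolog. By default, hmmsearch reports hits up to an E-value of 10, and NuoF has close relatives outside complex I. These include HoxF of NAD-linked hydrogenases, HydB of bifurcating hydrogenases and the flavin subunits of NAD-linked formate dehydrogenases, with RnfC a more distant match. Many will score very strongly, so simply tightening the E-value will not remove them. They are also common precisely where true NuoF is absent, including clostridia, other anaerobes and many cyanobacteria. Since one hit makes a genome positive, this is enough to fill much of the expected gap and to add many genomes with no complex I at all.

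NuoJ will collect some extra hits too, from related parts of Mrp antiporters and membrane-bound hydrogenases, and from weak matches to other hydrophobic proteins. But it is short and poorly conserved, so its relatives are less reliably detected, and you cannot count on the two errors cancelling.

I would therefore expect NuoF to appear about as prevalent as NuoJ, and probably more so, even though authentic NuoF should be rarer. The exact margin needs the run, but the giveaway will be genomes, especially anaerobes, with NuoE, NuoF and NuoG hits and no coherent membrane arm. Before reporting prevalence, calibrate bit-score and coverage cutoffs for each profile against these other families, search with competing profiles, and check for neighboring nuo genes, allowing for split operons and fragmented assemblies.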